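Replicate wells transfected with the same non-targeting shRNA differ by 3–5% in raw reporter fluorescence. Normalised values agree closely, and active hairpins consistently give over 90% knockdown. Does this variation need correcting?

No, this doesn't need correcting. A 3–5% spread in raw fluorescence between replicate wells is good for a transient transfection, and is what you'd expect from small differences in cell number, pipetting and DNA uptake. Your normalised values agree closely, so the normalisation is already removing it, and it is tiny beside a knockdown of over 90%.

Keep the protocol as it is, and when you analyse the results:

- Express each hairpin relative to the mean normalised value of the non-targeting wells on the same plate.
- Report the mean and spread across independent transfections, usually three, since replicate wells only capture technical variation.
- Treat hairpins within a few points of each other as tied. If you need to rank them, use less hairpin plasmid and keep total DNA constant with empty vector.

You can go ahead with your best two or three hairpins and confirm knockdown of the endogenous target.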